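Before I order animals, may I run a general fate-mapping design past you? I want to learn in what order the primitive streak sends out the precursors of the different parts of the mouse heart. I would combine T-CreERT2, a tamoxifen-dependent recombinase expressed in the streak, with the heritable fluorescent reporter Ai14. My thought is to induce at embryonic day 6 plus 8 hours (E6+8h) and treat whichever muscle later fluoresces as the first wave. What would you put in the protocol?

Build it around progressively later doses, because your early induction won't isolate a first wave. With these alleles in mice, it marks most atrial and outflow tract muscle, which comes from later departures, and just a third or so of the earlier ventricular muscle.

Time the pregnancies from a two-hour mating. Give each mother one gavage, at E6+8h, E6+21h, E7, E7+7h or E7+11h. Use 0.08 mg of tamoxifen per unit body weight; the unit is presumably grams, so verify that with your facility. Examine parallel litters at those ages, since embryos of one age span several morphological stages. Include a vehicle-only mother, and deal with any fluorescence in her litter before interpreting the rest.

At E12.5, measure the fluorescent share of muscle in each region. Cells that have already left and shut off T escape marking, so the ventricles drop out first. The last dose spares them completely, while leaving at most about a fifth of atrial and outflow muscle marked on average. No group will show the early wave alone, so take your sequence from the order in which regions go dark.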